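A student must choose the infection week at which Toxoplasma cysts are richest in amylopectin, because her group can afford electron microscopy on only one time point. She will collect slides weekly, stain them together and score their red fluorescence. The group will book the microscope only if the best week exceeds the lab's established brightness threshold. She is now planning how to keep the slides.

**What would most people try first?** They would fix and store in methanol at −20 °C, hoping to prevent leaching. Amylopectin is water-insoluble, so that precaution is unnecessary.

**How could this affect the booking?** Methanol handling mutes periodic acid–Schiff fluorescence. The richest week may still rank first yet miss the threshold.

**What should she do instead?** She should fix every slide in 4% paraformaldehyde for 30 minutes, store it in phosphate-buffered saline at 4 °C, and confirm that the threshold came from matching preparations. The dimming is unquantified, but splitting one sample would let her gauge it.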